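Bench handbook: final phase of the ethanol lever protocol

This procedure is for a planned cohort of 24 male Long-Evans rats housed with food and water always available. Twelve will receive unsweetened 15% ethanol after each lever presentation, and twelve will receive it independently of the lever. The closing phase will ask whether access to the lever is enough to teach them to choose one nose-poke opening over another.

1. Schedule four daily tests. Relying on the first limits extinction but can miss the preference, which appears in only some later sessions. Brief habituation to the openings doesn't reliably prevent this.
2. Flag rats that engage the lever in training, because the preference is restricted to these sign-trackers.
3. Substitute the lever for the fluid port, between the two openings. Test both groups without ethanol so that only the cue is earned.
4. Give 2.5 seconds of lever for each of the first three active pokes, then follow variable-ratio 2. Inactive pokes do nothing and provide the baseline.
5. Stop 30 minutes after the first active poke, which equalises earning time, or at 60 minutes if none occurs.
6. Compare groups on active minus inactive pokes, using predefined, corrected tests. Totals will decline, and lever activations show only attraction.
7. Graph daily group differences with confidence intervals, keeping sign-trackers distinct. Results differ across labs, so our timing needs checking.
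8. Reach your verdict after test four, however flat test one looks.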